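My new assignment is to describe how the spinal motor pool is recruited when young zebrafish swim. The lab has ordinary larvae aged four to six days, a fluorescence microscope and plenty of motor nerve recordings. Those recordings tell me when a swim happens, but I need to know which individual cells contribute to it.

The usual way to get dye into neurons is to clear away the overlying tissue, but here that could label interneurons and cut the peripheral axons believed to take it up. Taking off the skin gives me all the access I need.

I'll make stock from 50 µg Calcium Green-1 AM and 20 µL Pluronic F-127:DMSO (1:4), then dilute it 1:50 with Ringer's. With the larva in 0.02% tricaine, I'll skin the midbody bilaterally and put my tools down. The untouched muscle gets a whole hour of dye under foil, because rushing may leave cell bodies faint.

After rinsing, I'll apply 0.1 mM α-bungarotoxin, clear the anesthetic and film at about 20 Hz alongside the nerve recording. I'll provisionally call a background-corrected rise of 10% over rest active, checking it against noise between swims.

I should capture some 85% of the local pool, with about 5% of stained cells lying outside it and sensory neurons staining poorly. Those numbers are thinly supported and borrowed from Rhod-2. Loading that dye into a motor neuron GFP reporter would test my preparation.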